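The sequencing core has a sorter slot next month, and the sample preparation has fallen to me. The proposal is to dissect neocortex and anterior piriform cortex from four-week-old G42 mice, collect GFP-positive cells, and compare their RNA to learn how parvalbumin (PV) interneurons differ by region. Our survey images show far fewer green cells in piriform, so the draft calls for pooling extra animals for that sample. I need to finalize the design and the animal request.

Pooling fixes the yield, but what would I be pooling? The sorter trusts fluorescence just as a patch pipette does, and a thinly labeled region may contain a different labeled type. That appears true of G42. Its neocortical cells are fast-spiking, whereas its piriform cells adapt, top out around 70 Hz, and have roughly 1 ms spikes and 450 MΩ resistance. I could end up calling a difference between cell types a regional difference within PV cells.

I will therefore request PV-Cre reporter animals for both regions and verify their labeling with a PV antibody. If we still want G42 samples, I will first compare the lines' laminar distributions and have both patched in piriform, using 10 pA steps for G42 and neocortical cells as technical controls. Ward's clustering of z-scored properties will show whether they belong together. Unless they do, I will keep their libraries separate.

The physiological evidence is slim, and it does not tell me whether piriform G42 cells express PV. I will stain before giving them that name.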